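A control that does some of the treatment's work makes the treatment look feeble. Worm biologists use L-glucose, which can't be metabolised, to control for the osmotic effects of ordinary glucose. Yet it can trigger the same response, and it takes an unrelated solute, sorbitol, to show that the effect isn't osmotic.

Engineers testing a light-activated disinfectant coating use uncoated plastic as their control. That surface can pull bacteria out of suspension, probably by adhesion, far more than the coating does in darkness. Subtract the loss, and you've cancelled real killing.

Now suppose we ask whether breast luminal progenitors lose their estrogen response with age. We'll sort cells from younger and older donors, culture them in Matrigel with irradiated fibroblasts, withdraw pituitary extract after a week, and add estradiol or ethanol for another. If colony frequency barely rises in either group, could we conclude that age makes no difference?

Ask what else our untreated cells receive, because any stimulus there gets counted as zero. Fibroblasts are our L-glucose, our bare plastic. They can almost double progenitor frequency, probably leaving estradiol little to add. A strong response and a weak one could then look alike.

Swapping the control alone won't help, since our hormone wells contain fibroblasts too. Remove them from both arms, and seed 50,000 progenitors per well. At that density they can persist, and 10 nM estradiol can double their frequency. Not every lab agrees, so check vehicle against input in both age groups. Then test PGR, GREB1, H19 and ESR1 together at 24 hours, and perhaps after a week's treatment. You'll usually see PGR climb, but don't declare a culture unresponsive just because PGR and TFF1 don't.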